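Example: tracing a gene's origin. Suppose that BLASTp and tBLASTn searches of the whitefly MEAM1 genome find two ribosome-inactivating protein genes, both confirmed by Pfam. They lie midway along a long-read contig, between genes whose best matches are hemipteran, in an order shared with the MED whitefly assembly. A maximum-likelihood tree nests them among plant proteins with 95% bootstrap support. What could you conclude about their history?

The obvious reading is that the whitefly lineage acquired these genes from a plant by horizontal transfer. Insect genes inherited in the ordinary way should not nest among plant proteins, and 95% bootstrap support makes that placement reasonably firm.

What could undo this is contamination. Whiteflies feed on plants, so plant DNA could enter a sequencing sample and be mistaken for their own. Such DNA would usually form separate contigs, though, or carry plant neighbours with it. These genes sit midway along a long-read contig between hemipteran genes, and the same order appears in MED. Contamination would require the same false join in two separate assemblies, which is very unlikely. Inheritance from the common ancestor of plants and animals also fits poorly, since it would need many independent losses and would not place the genes within the plant group.

Horizontal transfer therefore holds. The genes are part of the whitefly genome and most likely arrived from a plant before MEAM1 and MED diverged, with one transfer followed by duplication the simplest account if the two are each other's closest relatives.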